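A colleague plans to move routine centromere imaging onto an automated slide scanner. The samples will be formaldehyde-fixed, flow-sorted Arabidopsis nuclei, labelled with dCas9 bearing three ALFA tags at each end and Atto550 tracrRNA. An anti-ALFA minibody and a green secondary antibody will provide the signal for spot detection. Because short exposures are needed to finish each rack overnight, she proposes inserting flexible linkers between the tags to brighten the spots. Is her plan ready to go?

Each spot in a scan arises from many dCas9 molecules bound along a repeat array. Their tracrRNAs supply red light, while their tags recruit minibodies and secondary antibodies that supply green. Green divided by red therefore estimates antibody signal per bound complex, on a scanner as on any fluorescence microscope.

Her plan changes the less promising feature. GGGGS linkers give no measurable improvement with six N-terminal tags, whereas relative signal at these centromeres grows close to proportionally over the range of three to twelve tags. Going from her 3+3 to six at each end should about double it.

I would revise the plan this way.

1. Build 6+6. Splitting the tags is worth roughly 15% over putting all twelve at the N-terminus, most likely because the protein spaces them apart. Include GGGGS linkers, as there is no assurance that it performs equally without them.
2. Leave 12+12 aside. It looks weaker with higher background, although this has not been quantified. Impaired labelling, a poor preparation or a lower molar dose could each be responsible.
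3. Confirm the old and new proteins on a gel and match their molar concentrations. Prepare a slide without guide too.
4. Before the ribonucleoprotein, treat slides with 0.2% Triton X-100 in Tris-HCl at pH 9.0 for 30 minutes at 37°C. After labelling and post-fixation, block in 4% BSA. It is unclear whether either treatment is required.
5. Use minibody at 1:500 followed by anti-rabbit Alexa 488 at 1:100, allowing an hour at 37°C for each. Directly labelled nanobody would save a step, but shows no obvious brightening from one tag to 3+3, at least to the eye.
6. Disable automatic exposure and export green, red and background as separate values, because a drop in red flatters the ratio.

If the gain comes mostly from such a drop, she should re-purify or stay with 3+3. If green is about twice as strong and red and background are unchanged, she should run the racks with 6+6.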